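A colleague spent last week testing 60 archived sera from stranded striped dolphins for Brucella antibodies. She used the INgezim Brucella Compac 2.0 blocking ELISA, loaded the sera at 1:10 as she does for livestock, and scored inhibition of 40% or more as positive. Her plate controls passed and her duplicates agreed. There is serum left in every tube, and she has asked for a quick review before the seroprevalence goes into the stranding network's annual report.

A blocking ELISA records anything that hinders binding of the kit's antibody as inhibition. Concentrated dolphin serum can do this without Brucella exposure, probably through nonspecific or cross-reactive blocking, and passing kit controls will not reveal it. At 1:10, roughly 5 to 10% of unexposed dolphins may read positive, so her estimate is probably too high.

She should rerun the archive at a final dilution of 1:20, using 5 µL serum and 95 µL diluent per well. Percent inhibition is still 100 × (1 − sample optical density / negative control optical density), and the cut-off stays at 40%. This should remove the false positives while retaining infected animals. She should not go on to 1:40, where true positives begin to disappear.

The report should call 1:20 provisional, because the evidence is limited and weak or early responses may be missed. She can check it by running culture-confirmed positives and dozens of known-negative dolphin sera in duplicate at 1:5, 1:10, 1:20 and 1:40. The best dilution detects the most positives without flagging any negative. Her stranded animals of unknown status cannot serve as those negatives.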